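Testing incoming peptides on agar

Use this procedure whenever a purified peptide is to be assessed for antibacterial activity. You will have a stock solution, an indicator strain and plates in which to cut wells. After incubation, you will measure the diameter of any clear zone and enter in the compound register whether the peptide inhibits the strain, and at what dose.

1. Prepare 0.05, 0.5, 5, 50 and 100 µg doses from one stock. Heavy loading alone can miss activity, since at least one cyclic peptide gives no zone at ten times its best dose. Why this happens, and how often, is unknown. Very light loading also gives blanks.

2. Deliver each dose in 50 µL of methanol to 7 mm wells, in triplicate, with methanol-only wells to reveal solvent inhibition.

3. Log mass and concentration, because it is unsettled which governs the loss.

4. If a lower dose outperforms a higher one, add intermediate doses to locate both ends of the active range.

5. Repeat high-dose blanks on the same plate as an active dilution of that stock. This rules out dead stock and an insensitive lawn.

6. Register the result from the whole series. Analyze rising or level zones normally. For declining zones, enter the lowest active, best and highest active doses, without a rising or saturating fit, which would misrepresent them. If all wells are blank, enter "no activity at these doses in this assay."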